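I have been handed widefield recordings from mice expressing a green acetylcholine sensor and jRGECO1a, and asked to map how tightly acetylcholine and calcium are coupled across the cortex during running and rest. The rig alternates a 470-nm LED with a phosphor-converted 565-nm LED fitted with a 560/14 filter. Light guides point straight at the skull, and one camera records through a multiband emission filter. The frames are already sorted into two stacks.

A coupling map needs two separate signals, so I first have to establish that the red stack is really red. Green sensors barely absorb at 565 nm, but this LED also emits near 425 nm, where its bandpass may no longer block. That violet light would excite the acetylcholine sensor, and the multiband filter would pass the fluorescence. Red ΔF/F would shrink, and shared sensor and hemodynamic fluctuations could pass for coupling. The size of this effect is not established, so I need to measure it here.

I will compare each LED's full spectrum with its filter's out-of-band transmission, remembering that these light guides have no dichroic to help. Then comes the decisive step: I will add a 450-nm longpass to the 565-nm excitation path and image a green-only specimen with and without it. If those frames dim beyond ordinary transmission loss, the filter stays and the affected sessions must be repeated.

Next I will calibrate both directions with purified green protein, red protein and buffer at several powers and exposures. With E = power × exposure and R = E(off-peak)/E(on-peak), the slope of blank-subtracted off-peak against on-peak fluorescence gives the crosstalk ratio C for each protein at each R. I will read C at our settings. Green into red should now be very small, while red into green will persist because blue light excites jRGECO1a directly.

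Only with clean red frames will I apply F470(corrected) = F470 − C(red) × F565, before computing ΔF/F. This adds noise and ignores hemoglobin absorption, so I will skip it if contamination is small relative to the green signal.

Finally, I will try several values of C, watching for a negative zero-lag dip in the cross-correlation that suggests overcorrection. I will not aim for zero correlation, since these signals do covary. Then I can draw the maps and check doubtful regions with a ligand-insensitive sensor.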